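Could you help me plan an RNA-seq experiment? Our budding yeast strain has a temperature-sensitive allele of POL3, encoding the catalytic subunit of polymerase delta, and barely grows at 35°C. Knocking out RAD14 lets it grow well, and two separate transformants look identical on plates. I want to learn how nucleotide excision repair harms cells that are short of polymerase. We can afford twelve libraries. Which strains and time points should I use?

Blot for Pol3 at 35°C in both transformants before you make any libraries. Your design assumes that the double mutant is still short of polymerase. If it has regained the protein, you will be comparing cells that have Pol3 with cells that lack it, and crediting the differences to excision repair.

Many temperature-sensitive proteins are unstable. A faulty polymerase can also raise the mutation rate, while poor growth favors any mutation that restores it, possibly even at permissive temperature. Both transformants faced that selection, so their agreement does not settle the cause.

1. Grow the wild type, the single mutant and the two transformants you plated at 25°C. Shift them to 35°C until the single mutant loses its Pol3. Try three hours, checking the timing for your allele, and blot with a loading control.

2. Compare each transformant with the single mutant. If Pol3 is back, postpone the RNA-seq and describe the growth as associated with restored protein.

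3. Delete RAD2 in the polymerase mutant. Avoid RAD1 and RAD10, which also serve recombination. If losing RAD2 does nothing, excision repair is an unlikely explanation.

4. Dissect fresh tetrads and see whether double mutants consistently grow better. Blot any rare strong growers. A Pol3 degron would provide an independent test.

5. Backcross the transformants to see whether growth separates from the deletion, put RAD14 back, and sequence the pol3 allele. Do this before claiming a suppressor, since the deletion might itself affect Pol3 abundance. These tests also matter if the blot is unchanged, because suppressors can restore activity or bypass a defect. If your Pol3 variant proves stable but inactive, rely on the genetics.

Go ahead if Pol3 stays low, RAD2 deletion also rescues, and rescue follows rad14Δ and disappears on complementation. Then use three cultures each of the wild type, both single mutants and the double, harvested once Pol3 is depleted.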